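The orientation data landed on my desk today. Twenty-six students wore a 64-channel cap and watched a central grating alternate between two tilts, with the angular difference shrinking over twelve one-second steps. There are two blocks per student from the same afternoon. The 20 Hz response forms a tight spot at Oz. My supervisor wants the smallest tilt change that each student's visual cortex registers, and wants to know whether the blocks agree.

What will limit me at tiny angles? Mostly it will be background EEG that Oz shares with its neighbors, which an average reference barely touches. The response falls away quickly around Oz, so a local subtraction should cost me less signal than noise, proportionally.

I will fix faulty electrodes, then reference everything to (Oz + O1 + O2 + POz + Iz)/5. Having Oz in there is fine. It becomes 0.8 × (Oz − its neighbors' mean), roughly a Laplacian, and the 0.8 drops out of any z-score.

Next I will average trials in time at each angle and z-score the 20 Hz amplitude against 13–18 and 22–27 Hz. Each student gets one electrode, whichever scores highest on average across the six largest angles. Pooling the five waveforms would give zero. Reading from large angles to small, I will mark the last nonsignificant one for which at least three of the previous four exceed z = 2.33.

I expect closer agreement between blocks, but must measure it. I will compute ICC(3,1) under both references and bootstrap students for an interval on the difference.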